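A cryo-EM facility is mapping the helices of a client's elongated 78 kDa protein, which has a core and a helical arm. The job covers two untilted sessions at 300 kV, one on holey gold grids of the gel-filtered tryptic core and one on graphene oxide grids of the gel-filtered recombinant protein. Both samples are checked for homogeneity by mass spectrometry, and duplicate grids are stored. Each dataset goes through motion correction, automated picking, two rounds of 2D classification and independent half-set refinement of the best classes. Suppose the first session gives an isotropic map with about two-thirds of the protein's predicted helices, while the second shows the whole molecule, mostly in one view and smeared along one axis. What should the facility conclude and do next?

The two maps come from different molecules. Trypsin has probably removed the arm, so a core map containing two-thirds of the predicted helices may be essentially complete. Flexibility or a mistaken prediction could also account for absent helices, but neither is needed if those residues were cut away, and the existing mass measurement should show whether about a third of the protein is gone.

The second map most likely suffers from preferred orientation. An elongated protein can readily lie on one face against graphene oxide, and untilted images then leave resolution poor along the viewing direction. Degradation is unlikely given the mass spectrometry and the visible whole molecule. A mobile arm would blur locally, whereas one dominant view smears core and arm alike. Picking and 2D selection may have discarded rare views, but recovering them is unlikely to repair a strong bias. Agreement between half-sets offers little reassurance, because both lack the same information, and helices traced in this density risk being merged or misplaced.

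More untilted images would mostly repeat the same view. Moving the whole protein to holey gold might help, but construct and support changed together, so the core's good behaviour does not establish that the support is responsible. The arm could equally align the protein at the air-water interface. Tilting supplies new views whatever the cause, and duplicate grids are ready. Its cost is lower contrast and greater motion, a real concern at 78 kDa, although locating helices requires only moderate resolution.

The facility should therefore report the first map as the tryptic core and treat the arm as present but unresolved. It should next collect from a stored graphene oxide grid at about 40 degrees of tilt, refine those particles with the untilted set using per-particle defocus, and assign the arm's helices only once directional resolution is sufficient to separate them.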